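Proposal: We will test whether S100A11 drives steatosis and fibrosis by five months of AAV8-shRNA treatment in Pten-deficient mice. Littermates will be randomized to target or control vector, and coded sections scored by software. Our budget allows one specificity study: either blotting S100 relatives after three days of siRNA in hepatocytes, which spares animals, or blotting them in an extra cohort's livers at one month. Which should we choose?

Review: Biased histology would be the usual objection, but coding and automated scoring answer it. What matters more is that one option substitutes a brief exposure for a chronic one. A stand-in reveals only changes that develop under its own conditions, so it can clear a treatment that later disturbs other proteins.

In this case the culture could pass S100A10 as intact while the mice lose it. Because S100A10 loss reduces fibrosis, you might overstate the contribution of S100A11. The error for fat could run either way, since labs disagree on whether losing S100A10 improves or worsens steatosis.

Choose the liver cohort. Sustained S100A11 knockdown can partly deplete S100A10 protein without an early change in mRNA, although the mixed literature means you must establish this locally. Use seven or eight mice per group, measure both paralogs by specific antibodies and RT-qPCR, and repeat on the endpoint livers. If S100A10 is down, add a group with S100A10 alone silenced to a similar depth, and use it to learn which way steatosis moves in your model.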